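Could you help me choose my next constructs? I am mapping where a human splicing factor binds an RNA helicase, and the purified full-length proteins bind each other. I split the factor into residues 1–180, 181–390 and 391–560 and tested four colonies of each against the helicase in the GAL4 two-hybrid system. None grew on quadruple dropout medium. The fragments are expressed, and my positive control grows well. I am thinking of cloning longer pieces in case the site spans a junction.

A true binding pair can switch on the reporters in only 5–20% of its co-transformants. Even at 20%, four colonies will all be blank about 40% of the time, and good expression and a strong control do not exclude this. Retest your present constructs before cloning more.

1. Start with 100 separate colonies of the full-length pair. The evidence for such low fractions is slim, and this will show whether your proteins behave that way.
2. Pick 100 colonies per fragment, or more if the parent rarely responds, and as many for both empty-vector controls. Keep them apart, since mixing obscures how many respond.
3. Patch each lightly onto quadruple dropout with X-α-Gal and onto double dropout. On day four, count the proportion of viable colonies that grow blue.
4. Compare with the controls by Fisher's exact test. For scale, 6/100 against 0/100 gives a two-sided P near 0.03.
5. Repeat from a new transformation, accept any recurring excess, and confirm rare positives by pull-down with bacterially expressed fragments.

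If a fragment gives 0/100, write "not detected", with an upper bound of about 3%. If all three do while the parent responds, try your longer pieces.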